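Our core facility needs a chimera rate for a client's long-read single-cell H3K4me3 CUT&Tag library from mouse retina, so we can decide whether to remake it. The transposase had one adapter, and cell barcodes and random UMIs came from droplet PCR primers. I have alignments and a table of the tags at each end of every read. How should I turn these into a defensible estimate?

Base the estimate on cell barcode conflicts and insert structure. Neither matching nor differing UMIs make a read chimeric. Chance arithmetic suggests that identical UMIs must be artifacts, but in this design they should be the majority, and counting them would condemn a good library. The likely explanation, inferred from read structure, is that a strand's adapters anneal and its free 3′ end copies its own tag. Differing UMIs come from a second primer.

Reverse-complement one tag and resolve barcode differences attributable to sequencing error. Divide the number of irreconcilable pairs by all dual-barcode reads, and report that as the possible chimera fraction. It misses joins within a cell, so separately report suspicious split alignments and inserts followed by their reverse complement.

For reassurance, compare UMI edit distances with those from within-cell shuffling. You should find a large excess near zero, made of reads with varied UMIs that align once. Let those copies correct each other, and deliver them alongside the unmatched and single-barcode reads. Judge remaking by the suspect fraction and the unique fragments remaining per cell.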